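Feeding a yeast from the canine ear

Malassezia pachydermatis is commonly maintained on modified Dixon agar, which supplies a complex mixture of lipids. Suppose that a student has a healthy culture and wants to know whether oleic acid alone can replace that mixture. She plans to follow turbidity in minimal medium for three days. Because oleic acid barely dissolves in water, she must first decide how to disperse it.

Use 1 mM oleic acid in 1% Tergitol NP-40, which is distinct from Nonidet P-40. Brij-58, the familiar carrier for Saccharomyces synthase mutants, gives a false negative, because lipid-starved Malassezia does not grow in it even with oleic or palmitic acid present. Carried-over lipid may disguise this failure as weak growth, so first starve the cells for three days at 33°C without lipid or detergent. Expect efficient growth with the acid and none with Tergitol alone. Few strains have been examined, so test yours in both carriers, with and without palmitic acid.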